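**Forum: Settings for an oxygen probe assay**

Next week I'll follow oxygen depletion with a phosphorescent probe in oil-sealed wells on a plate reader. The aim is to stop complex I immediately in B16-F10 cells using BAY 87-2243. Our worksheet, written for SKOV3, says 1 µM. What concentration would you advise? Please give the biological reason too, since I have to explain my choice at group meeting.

**Best answer:** The natural move is to follow the worksheet, but B16-F10 needs roughly twenty times more for acute blockade. Why is unsettled. A mouse–human difference at the predicted binding site is one possibility, and different drug handling is another. Neither is proven, nor is any general species rule.

Titrate around 20 µM, since that estimate has little replication, and find the lowest dose abolishing FCCP-stimulated oxygen consumption. Size alone doesn't indicate poor specificity. Use that dose if it slows parental growth while sparing isogenic complex I knockouts. If both slow, change dose or drug.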